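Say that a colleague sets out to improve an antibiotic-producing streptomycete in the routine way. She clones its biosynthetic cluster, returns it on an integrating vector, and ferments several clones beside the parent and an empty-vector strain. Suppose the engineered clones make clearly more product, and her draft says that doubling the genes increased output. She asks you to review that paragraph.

Comparing against parent and empty vector is standard, but neither separates having another copy from having a copy in a new place. Sometimes the integrated cluster is enough by itself. This differs from lab to lab, so she should test her own producer.

Ask her to delete the native cluster, confirm loss of production, and install one verified copy at the same integration site. She should ferment several such clones with her existing strains. She can credit dosage insofar as two-copy clones outperform them. Until then, her sentence should read, "Integrating the cluster increased titer."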